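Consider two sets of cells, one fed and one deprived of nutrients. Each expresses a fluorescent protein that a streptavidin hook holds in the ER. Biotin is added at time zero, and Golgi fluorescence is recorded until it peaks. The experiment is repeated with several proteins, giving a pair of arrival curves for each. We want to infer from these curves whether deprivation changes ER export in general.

A molecule must be freed before it can travel, so its mean arrival time is T = R + E. Here R covers biotin uptake and unhooking, and E covers export and transport.

For cargo i, treatment therefore produces a delay

ΔTᵢ = ΔR + ΔE + ΔSᵢ,

where ΔE is the general transport change and ΔSᵢ is specific to that cargo. Averaging over cargoes may shrink the last term, but leaves ΔR + ΔE inseparable. No number of hooked reporters can show that ΔE is positive.

We must therefore change R. A self-aggregating FKBP cargo, dispersed by 50 µM synthetic ligand SLF, substitutes a different release term. Because treatment might affect that too, we also remove R altogether. Endogenously tagged ERGIC-53 needs no trigger, and the initial intensity slope of its new peripheral puncta approximates export, although it also recycles.

Export is common to all three assays, so a general defect predicts slowing in each. Require that agreement, testing separately at 2 and 24 hours because export can recover. A delay in hooked reporters alone could reflect either ΔR or ΔSᵢ, and this comparison cannot say which.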